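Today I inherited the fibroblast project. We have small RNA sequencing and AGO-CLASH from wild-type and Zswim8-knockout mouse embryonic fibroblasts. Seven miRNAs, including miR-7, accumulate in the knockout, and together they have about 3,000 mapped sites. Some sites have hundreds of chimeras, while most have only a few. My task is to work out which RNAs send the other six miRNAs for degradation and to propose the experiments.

My first instinct is to sort by chimera count, but that number blends expression, binding and ligation efficiency. It could push a real trigger far below ordinary targets. Chimeras tell me that a site is bound. What usually makes it a trigger is extensive 3′ pairing that reshapes AGO, so I'll keep the sparse sites and judge the duplexes.

1. I'll extend peaks about 10 nucleotides upstream, where the 3′ pairing lies, and predict each duplex.
2. I'll require a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed match.
3. I'll accept either UTR and noncoding RNAs, even largely nuclear ones.
4. I'll drop anything with over seven consecutive mismatches following the seed.
5. I'll insist on at least six consecutive pairs inside the miRNA's last 13 nucleotides.
6. I'll require positive vertebrate phyloP for the seed match and also for the 3′-pairing segment.
7. I'll compute minimum free energy in RNAhybrid against the miRNA's 3′ region alone, and rank from most negative upward.

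Other groups' results are mixed, so I need a control. Cyrano should be near the top for miR-7, although that is partly circular because known triggers inspired these filters.

Next I'll pick about three candidates per miRNA, making sure that our test cells express them and degrade the miRNA through ZSWIM8. In a CRISPR interference screen, a hit means that two guides raise the miRNA without raising its passenger strand.

Knockdown hits can be false, so I'll delete each endogenous site, with and without ZSWIM8. If losing ZSWIM8 still raises the miRNA, I'll suspect a second trigger and combine deletions, since a minor one may show only once the dominant one is gone.

I expect only a few successes. If nothing validates, I'll consider redundancy, incomplete knockdown and cell type differences, then loosen the filters to admit unconserved or weakly paired sites.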